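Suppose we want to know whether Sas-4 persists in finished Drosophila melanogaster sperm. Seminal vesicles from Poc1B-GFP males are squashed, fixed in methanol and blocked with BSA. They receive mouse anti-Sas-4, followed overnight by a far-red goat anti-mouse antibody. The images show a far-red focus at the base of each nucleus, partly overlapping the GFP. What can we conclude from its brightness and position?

Write the focus intensity above its surroundings as I = T + P + S. Here T comes from recognition of Sas-4, P from stray binding of the primary, and S from the secondary binding by itself. The focus demonstrates Sas-4 only if P and S cannot explain it.

For most goat and donkey IgG conjugates, S alone makes a focus in mature sperm. It lies at or beside the centriole, so overlap with GFP is expected even when T = 0. S also depends on stage. It can be zero in spermatocytes and early spermatids, so those cells cannot estimate it.

The procedure follows term by term. To remove S, replace the goat reagent with an anti-mouse VHH nanobody or chicken IgY. Support for these rests on few reagents, so verify S = 0 by omitting the primary on mature sperm, with unchanged incubation and imaging. To assess P, substitute nonimmune mouse IgG at the primary's concentration. Finally, attribute what remains to T only if it vanishes in sperm lacking the target or agrees with fluorescently tagged Sas-4.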